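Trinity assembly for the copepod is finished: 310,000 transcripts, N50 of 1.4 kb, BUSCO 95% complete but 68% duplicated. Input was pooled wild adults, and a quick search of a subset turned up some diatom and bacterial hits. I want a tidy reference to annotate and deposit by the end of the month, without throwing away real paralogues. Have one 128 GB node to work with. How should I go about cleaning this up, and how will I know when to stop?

Much of that duplication is probably isoforms and alleles from pooling wild animals. First rerun BUSCO on the longest isoform per Trinity gene. Whatever duplication disappears was due to isoforms, and the remainder is mostly alleles and paralogues.

For the cleanup, run the full assembly through EvidentialGene tr2aacds, keeping the main set as your reference and the alternates as a companion file. Search the retained sequences with DIAMOND against UniRef90 or nr with taxonomy, which fits in 128 GB at the default block size, though you should allow a few days. Remove confident bacterial, algal and other non-animal matches, but keep sequences without hits, since many will be copepod genes. Screen for rRNA, and run NCBI's FCS-adaptor early to avoid a rejected deposit.

If duplication stays high, try CD-HIT-EST at 98%, then 95%. I wouldn't go lower, or filter hard on expression, as both cost real genes. Check COI sequences too, because a cryptic second species would also inflate duplication.

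After each step, check BUSCO, Salmon mapping rate and a few known multigene families. Reasonable targets are completeness of at least 93%, duplication around 10 to 15% or less, and tens of thousands of coding transcripts. Stop when another step costs more than about a point of completeness or merges known paralogues, even if the count still looks high.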